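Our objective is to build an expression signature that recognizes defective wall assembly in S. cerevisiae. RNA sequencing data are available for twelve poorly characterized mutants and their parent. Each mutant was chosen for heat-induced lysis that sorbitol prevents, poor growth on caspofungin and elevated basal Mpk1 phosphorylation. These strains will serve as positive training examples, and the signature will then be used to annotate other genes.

A signature trained immediately could label cells with reinforced walls as assembly mutants, then spread that error through every later annotation. The selection criteria detect wall stress, which glycerol-driven turgor also produces. How often this happens is unknown, so each training label will be verified first.

Digestibility will be recorded as A600(t)/A600(0) for washed log-phase cells in water, starting near 0.7, with 150 µg/ml Zymolyase 20T. Every run will include the parent and suspensions lacking enzyme. Intracellular glycerol will be determined without stress and expressed per unit culture density, with fps1Δ providing a high reference. Dependence on glycerol will be assessed by repeating the three selection assays in a gpd1Δ gpd2Δ derivative of each strain. Single deletions will not be accepted, because they can leave lysis unrelieved.

Only strains combining accelerated digestion, parental glycerol levels and persistent phenotypes will enter the positive class. Those combining slowed digestion, glycerol accumulation and suppression will form a separate comparison class. Discordant strains will be withheld, because digestibility does not measure mechanical strength and remodeling can make defective walls resistant.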